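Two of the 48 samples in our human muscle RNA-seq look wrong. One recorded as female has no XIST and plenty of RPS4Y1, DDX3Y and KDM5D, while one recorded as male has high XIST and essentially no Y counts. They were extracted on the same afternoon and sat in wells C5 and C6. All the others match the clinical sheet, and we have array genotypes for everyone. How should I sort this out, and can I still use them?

This is almost certainly a swap between C5 and C6, and you can use both once genotypes confirm it.

1. Compare all 48 BAMs with the array genotypes using QTLtools mbv or Picard CrosscheckFingerprints, on the same genome build. This also catches swaps between donors of the same sex.
2. Check that each suspect matches the other's donor, and screen for mixtures with VerifyBamID.
3. If the match is clean and reciprocal, correct the donor labels and document the change. Keep technical covariates, such as lane and measured RIN, with the physical sample.
4. If either matches a different donor, trace that before relabelling. Exclude anything mixed or unidentifiable.

Check that afternoon's records too, because leftover RNA or tissue may carry the same wrong labels.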